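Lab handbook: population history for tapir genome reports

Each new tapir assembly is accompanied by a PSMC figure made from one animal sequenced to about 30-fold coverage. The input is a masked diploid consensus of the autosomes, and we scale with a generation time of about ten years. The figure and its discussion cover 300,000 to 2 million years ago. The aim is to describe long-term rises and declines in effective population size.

Use the standard `"4+25*2+4+6"` pattern for every animal. Comparing split and unsplit first intervals for each genome matters when recent history is being interpreted, because either choice can produce a false spike there. Our window begins about 30,000 generations back, well beyond that part of a tapir curve, so one pattern is enough.

1. Convert the consensus with `fq2psmcfa -q20`. This excludes poor calls, which could be mistaken for real variation.
2. Run `psmc -N25 -t15 -r5 -p "4+25*2+4+6"`. Fixed settings make the reports easy to reproduce.
3. Cut the input into segments with `splitfa` and run 100 replicates with `-b` and the same pattern. These show how much the curve depends on the regions sampled.
4. Scale the output and state the mutation rate and generation time. Dates depend directly on both, and a mutation rate twice too high halves every age.
5. Plot the stated window and describe trends that span several intervals. Mention population structure as a possible cause, because effective size can change without a change in animal numbers.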